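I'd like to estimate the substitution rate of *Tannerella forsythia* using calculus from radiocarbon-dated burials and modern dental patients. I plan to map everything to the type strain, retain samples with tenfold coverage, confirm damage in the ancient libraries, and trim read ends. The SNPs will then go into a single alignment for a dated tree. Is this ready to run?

Not yet. You are assuming that one fixed window shows the same population at every date. When something else moves into view, the substitution gets recorded as change in the original subject. Brain imagers meet this in young minipigs: the skull remodels and the brain tilts relative to it, so an opening later frames different cortex, and labelled sites hidden under bone look like failed expression.

Your window is the type strain, which also collects reads from relatives. Any samples dominated by one will carry excess SNPs, and the clock will treat that divergence as mutation within *T. forsythia*, distorting the rate and probably making the common ancestor too old.

Here the relative is known. Ancient calculus often contains *Candidatus* Tannerella abscondita, which passes coverage and damage filters. Since it lacks prtH and forsylisin, it even looks like a convincing pre-virulence ancestor.

Assemble and bin each sample before choosing references. Keep genomes at least 50% complete and under 10% contaminated, add ancient and modern genomes from across the genus, and cluster at 95% average nucleotide identity. Confirm that the clusters form clades. Then map competitively to a representative of each, flag mixtures, and fit your clock to the *T. forsythia* alignment alone.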